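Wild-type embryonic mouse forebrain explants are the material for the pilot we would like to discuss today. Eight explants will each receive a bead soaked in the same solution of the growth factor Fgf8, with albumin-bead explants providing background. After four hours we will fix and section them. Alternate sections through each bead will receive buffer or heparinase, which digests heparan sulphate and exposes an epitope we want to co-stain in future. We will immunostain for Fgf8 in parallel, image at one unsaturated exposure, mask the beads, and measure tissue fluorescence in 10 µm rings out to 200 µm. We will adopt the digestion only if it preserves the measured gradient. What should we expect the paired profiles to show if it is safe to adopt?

Fgf8 spreading from a bead should give fluorescence that is highest in the first rings and falls towards the albumin background. Much of that protein is held by heparan sulphate, so digestion could release it into the washes. However, you fix first, and a crosslinking fixative should tie much of it to neighbouring proteins. Any fraction held only by the sugar could still escape, but that would lower the treated profile relative to its buffer partner, which your common exposure will reveal.

The signal could also rise, because removing the chains may give the antibody better access to Fgf8. A uniform gain would raise the curve's height, while an uneven one would change its apparent reach. Both remain visible in your measured intensities, and any new nonspecific staining would appear in the digested albumin sections too.

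Then there is the bead, a concentrated store of Fgf8. If it is heparin-coated, the enzyme could free some protein, and masking would not exclude any that settled on nearby tissue. But it would enter a volume of liquid far larger than the section, while the tissue's binding sites were being digested, and then be washed away. Substantial rebinding seems unlikely, and it would again show up as a difference within pairs.

Neighbouring sections also cut the bead at slightly different levels, which changes how ring distance relates to true distance from its surface. Alternating them spreads that error across both treatments, and pairing within each of the eight explants cancels differences in bead loading. I would expect scatter from this, with no consistent direction.

If digestion is safe, the background-subtracted profiles should therefore overlap, with the same intensity beside the bead, the same decline and the same reach. Differences within explants should cluster closely around zero across the rings, about as small as those between neighbouring buffer sections. I cannot promise that outcome, but I am confident your pilot tests the right thing, so run it as planned.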